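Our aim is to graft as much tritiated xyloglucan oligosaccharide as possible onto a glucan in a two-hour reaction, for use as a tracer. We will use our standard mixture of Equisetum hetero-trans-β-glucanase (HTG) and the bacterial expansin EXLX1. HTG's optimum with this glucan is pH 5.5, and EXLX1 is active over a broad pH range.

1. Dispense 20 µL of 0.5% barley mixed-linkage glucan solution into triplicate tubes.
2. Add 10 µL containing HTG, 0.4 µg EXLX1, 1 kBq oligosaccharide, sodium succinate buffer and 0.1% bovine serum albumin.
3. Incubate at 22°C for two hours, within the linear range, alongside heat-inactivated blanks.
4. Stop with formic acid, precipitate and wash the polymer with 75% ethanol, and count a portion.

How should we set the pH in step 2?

The enzyme that makes the labeled product is HTG, and its optimum of pH 5.5 was given for this very glucan. I would move away from that value only if something else in the tube gained enough to repay the lost transferase activity.

EXLX1 is the obvious candidate, but it is active over a broad range, so there is no competing optimum to accommodate. I also expect it to contribute little here. Expansins loosen noncovalent contacts in packed wall material, which can help an enzyme reach an insoluble substrate such as cellulose. The barley glucan in step 1 is already dissolved and should be accessible. Extra expansin activity would therefore probably yield little extra grafting, and any benefit from simply having protective protein present should already be supplied by the albumin. I see no reason to think it harms the standard mixture, either.

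Next I consider the two hours. The best pH for an initial rate can differ from the best pH for final yield if the enzyme decays or the acceptor runs low, so that incorporation levels off early. But step 3 places the incubation within the linear range. Product is still accumulating steadily when the reaction is stopped, so a faster rate should translate directly into more tracer.

The buffer suits the job too. Succinate has a pKa near 5.6, and although the 10 µL addition is diluted threefold, the glucan is neutral and transglycosylation produces no net acid or base. At an ordinary working concentration, I would not expect the pH to drift. The formic acid stop and ethanol washes should make recovery essentially independent of the reaction pH, while the heat-inactivated blanks account for free oligosaccharide carried into the pellet.

I am confident that the straightforward choice is right. Set the sodium succinate to give pH 5.5 in the final 30 µL reaction, and run the outline as written.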